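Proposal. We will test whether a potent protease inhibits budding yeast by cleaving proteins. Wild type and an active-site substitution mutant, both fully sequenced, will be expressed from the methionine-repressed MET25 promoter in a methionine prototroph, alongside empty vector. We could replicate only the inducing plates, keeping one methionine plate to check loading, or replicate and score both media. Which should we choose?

Review. Stray mutations are the customary objection, and your sequencing answers it. I am more concerned that "repressed" and "inactive" are taken literally. Such measures often leave something working, and whatever it does gets credited elsewhere. In cell signalling, a drug that abolishes one growth factor's signal only dents another's, possibly because the blocked receptor still assists a neighbour. The mechanism differs, but there too the block needs measuring.

A little protease made on methionine could cut many targets, and a flood of feeble mutant could do likewise. Your inducing plates would then wrongly suggest that cleavage is unnecessary.

Choose the second design. Potent Rho-modifying glycosyltransferases behind GAL1 can differ from their mutants only on repressing glucose, with both stopping growth on galactose, probably through leak and residual catalysis. For your protease this is a suspicion, which scoring both media will test. Preculture with methionine, match densities, and spot fivefold dilutions of independent transformants. Read the methionine plates first, and base your conclusion on whichever medium lets the mutant grow while inhibiting wild type.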